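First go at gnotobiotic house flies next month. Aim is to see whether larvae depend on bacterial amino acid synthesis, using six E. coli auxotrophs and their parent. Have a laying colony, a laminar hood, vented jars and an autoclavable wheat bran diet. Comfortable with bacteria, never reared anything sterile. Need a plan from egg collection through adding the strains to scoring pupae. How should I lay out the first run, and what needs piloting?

Pilot sterility and diet first. Bran supplies amino acids that could mask auxotrophy, so you need food on which the parent clearly outperforms germ-free controls. Also compare bleach exposures for hatch and sterility, and confirm each auxotroph on minimal agar with and without its amino acid.

Pilot dose too. Heavy inocula can hide bacterial metabolic defects in mosquito larvae, probably by feeding them. House flies may differ, so try the parent at 10³, 10⁵ and 10⁷ CFU per gram and choose the lowest that works reliably, provided the auxotrophs also multiply in bran.

- Collect eggs over two to four hours and separate the clumps. Start with 0.5% sodium hypochlorite for three to five minutes, followed by three sterile rinses.
- Hatch overnight on moist sterile filter paper, then transfer 25 larvae to about 50 g of diet at 65 to 70% moisture.
- Add washed cells at the piloted dose, or roughly 10 million CFU per jar as a fallback, and plate each inoculum.
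- Run the six mutants, parent, buffer only, heat-killed parent and a conventional microbiota control. Use three jars each, repeated over three egg batches, with jar as the replicate.
- Randomize jars at about 28 °C, provide dry sterile bran for pupation, and count pupae daily from day four. Record weight and emergence too.
- Plate diet and washed larvae midway, and diet at the end, for contamination and bacterial load, because a mutant that grows poorly may simply provide less food.

Confirm any defect by supplementing the amino acid and complementing the gene, and test for high-dose rescue. If all mutants match the parent, dilute the bran with cellulose or move to a defined diet before concluding that synthesis doesn't matter.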